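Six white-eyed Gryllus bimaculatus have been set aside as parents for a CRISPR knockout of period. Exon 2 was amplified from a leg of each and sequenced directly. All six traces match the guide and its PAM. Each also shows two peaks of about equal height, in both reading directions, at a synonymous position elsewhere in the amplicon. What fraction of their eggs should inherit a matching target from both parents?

A trace sums the chromosomes that amplify. Two identical copies give single peaks, but so does one copy opposite a deletion. That matters because this strain can carry a knockout-like period deletion spanning exon 2, so single peaks alone would call for a copy count.

Two balanced bases at one position, however, require two different templates. Every parent here shows them, so both chromosomes amplified, and both match the guide. Each parent therefore transmits a matching target with probability 1, and the expected fraction is 1 × 1 = 1. Pair them and inject as usual.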